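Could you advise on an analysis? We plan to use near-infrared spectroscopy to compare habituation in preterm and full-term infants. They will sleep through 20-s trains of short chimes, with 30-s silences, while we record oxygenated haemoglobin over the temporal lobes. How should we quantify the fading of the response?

Any fading index summarises overlapping responses, so it can reflect their shape as well as their weakening. Groups can then separate on the ingredient you weren't studying. Slow-growing yeast, for instance, gain little volume before dividing, and get mistaken for cells that divide early.

If each chime's response ends in an undershoot, infants with smaller undershoots could seem to habituate less. That happens in fMRI, but for your recordings it is only a suspicion.

Accumulated undershoot can change a plateau with onset and habituation unchanged, so measure the dip after each train alongside the peak and plateau. Choose the three windows from your pooled infant timecourse. Plot the decline against that dip in full-term infants, then compare plateaus between groups at matched peaks and dips before calling any difference habituation.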